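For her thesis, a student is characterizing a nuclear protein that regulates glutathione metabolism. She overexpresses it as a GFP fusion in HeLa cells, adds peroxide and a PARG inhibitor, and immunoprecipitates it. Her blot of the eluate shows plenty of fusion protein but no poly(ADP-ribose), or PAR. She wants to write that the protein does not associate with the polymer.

**1. What must she measure before drawing that conclusion?**

She must measure total PAR. An overexpressed stress response protein can suppress PAR formation, as CHD6 does, leaving little to co-precipitate even with PARG blocked. Whether hers does so is unknown. She should blot lysates from fusion and GFP-only cells given 5 µM PARG inhibitor, with and without 1 mM peroxide, for one hour.

**2. How should she proceed if the fusion cells barely make PAR?**

She should offer the protein ready-made polymer. She coats streptavidin-agarose with 50 µL of 10 µM biotin-PAR, quenches with 80 µM biotin, and washes. Next she rotates 5 µL of packed beads for two hours at 4°C with 2 mg of extract from untreated cells, prepared with protease, PARP and PARG inhibitors. After washing, she elutes in hot SDS buffer and probes inputs and eluates for GFP.

**3. Which controls make the answer believable?**

Biotin-only beads should capture no fusion, and GFP alone should bind neither bead type. GFP-CHD4 must bind the PAR beads, or a negative result cannot be interpreted.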